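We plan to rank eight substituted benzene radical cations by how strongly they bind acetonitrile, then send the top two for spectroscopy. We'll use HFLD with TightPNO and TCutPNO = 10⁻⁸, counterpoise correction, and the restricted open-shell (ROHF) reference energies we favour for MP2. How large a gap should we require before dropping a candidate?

Loose local-correlation thresholds often blur such rankings, but yours are tight enough to put that aside. I'd look at the preference you've imported from another method, because an ingredient that suits one set of approximations can be second best in another.

With water as the partner, ROHF beats unrestricted Hartree–Fock (UHF) for these cations in MP2, yet loses to it in HFLD, for reasons still unsettled. I suspect the same with acetonitrile. Errors of around half a kcal/mol, of unknown sign, could make you discard a winner.

Set the gap after changing the reference. Only dispersion requires a restricted determinant, so compute it with quasi-restricted orbitals and add it to the counterpoise-corrected UHF interaction energy. Check ⟨S²⟩ for all complexes and cations, and consider restricted totals only on finding strong contamination, a deviation of 0.2 being a rough signal. Then run DLPNO-CCSD(T) on the second- and third-ranked complexes. The discrepancies should indicate what gap you can trust, and you should keep any candidate that falls within it.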